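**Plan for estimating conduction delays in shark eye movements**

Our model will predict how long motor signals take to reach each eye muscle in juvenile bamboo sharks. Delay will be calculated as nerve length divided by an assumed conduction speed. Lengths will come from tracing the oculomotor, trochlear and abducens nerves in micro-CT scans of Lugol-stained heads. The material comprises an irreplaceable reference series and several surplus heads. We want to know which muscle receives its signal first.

Every delay depends on following the correct nerve through the orbit, so image quality there will be settled first. Tracing intact heads without checking could build errors into the model, because lenses take up abundant iodine and can cause artefacts. With only anecdotal observations in goldfish and bamboo sharks to go on, we cannot say beforehand whether these nerves will be affected.

1. We will stain one surplus head whole and scan it.
2. We will open both corneas at the margin, sever the suspensory ligaments and lens muscles, and remove the lenses while keeping the eye cups seated.
3. We will immediately repeat the scan under identical settings.
4. We will compare streaks, grey values and nerve continuity along all three routes, allowing for any movement caused by dissection.

If the routes are unchanged, all remaining eyes will stay intact. If artefacts along them disappear, heads that may be dissected will have their lenses removed before staining, and obscured routes in the reference series will be excluded from the delay calculations.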